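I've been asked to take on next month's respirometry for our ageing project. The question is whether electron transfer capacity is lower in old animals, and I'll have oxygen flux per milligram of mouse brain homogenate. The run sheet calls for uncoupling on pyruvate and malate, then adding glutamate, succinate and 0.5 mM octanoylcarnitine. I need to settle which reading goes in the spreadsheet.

That last injection makes me pause, because octanoylcarnitine after an uncoupler can pull flux down in permeabilized human blood mononuclear cells and platelets. With those, I'd omit it to avoid understating capacity and give fatty acid oxidation its own ADP-stimulated run.

My samples are mouse brain homogenate, though, and the usual order suits that preparation. With NADH-linked substrates and succinate already present, the addition brings no extra flux and has no known inhibitory effect. I'll keep the run sheet as it is and enter the final stable rate for each mouse.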